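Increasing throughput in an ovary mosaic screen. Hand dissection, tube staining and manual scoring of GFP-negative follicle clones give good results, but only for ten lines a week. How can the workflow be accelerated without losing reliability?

I'd split the screen into a fast first pass and a careful retest, keeping your present method for the hits. Time each step for a week first, so that you tackle the real bottleneck.

Staining is usually the easiest gain. Move ovaries through 24-well plates in mesh-bottomed baskets, one line per basket. If native GFP is bright enough, drop the antibodies and use DAPI and phalloidin, which takes about two hours. Stagger crosses weekly and heat shock whole racks together.

Dissect about five well-yeasted females per line, leaving the teasing apart until mounting. Avoid blending or pipetting unfixed ovaries, because damaged cells can lose GFP and some polarity markers while looking healthy, mimicking mutant clones. For faster separation, pipette after fixation with 1000 µl tips.

Score at a widefield microscope with a short checklist, stopping at a fixed number, such as 20 clones at the relevant stages. Save the confocal for hits. Automated slide scanning helps if available, but check clone calls by eye. Look for twin spots outside the naturally brighter polar and stalk cells, and suspect patches with residual GFP, condensed DNA or dimmed adjacent nurse cells. Record lines with few or no clones separately, since twin spots without mutant clones suggest cell lethality.

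Include a coded wild-type FRT control and a known mutant in every batch. Before switching, check identically handled no-FLP ovaries for false clones and run ten previously scored lines blind, including subtle hits. Afterwards, retest about a tenth of the negatives to see what you're missing.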